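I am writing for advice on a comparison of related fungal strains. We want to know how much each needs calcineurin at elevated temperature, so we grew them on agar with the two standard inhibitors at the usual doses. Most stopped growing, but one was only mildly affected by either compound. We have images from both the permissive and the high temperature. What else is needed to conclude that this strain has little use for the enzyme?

You need to remove the enzyme genetically, and you should expect a larger defect. The inhibitors rely on separate partner proteins, yet both can leave activity behind in a tolerant strain. Sensitive relatives cannot tell you what happens inside it.

Get two independent deletions in each background, ideally with native-locus complementation. Spot them with their parents in fivefold steps on vehicle and each inhibitor, and incubate for 48 hours at both temperatures. Read dependence from mutant versus parent on vehicle, taking n missing spots as about 5^n-fold and allowing for defects at the permissive temperature. If deletion hurts more than treatment, the drugs probably understated the requirement. If they also harm the mutant, consider off-target effects.

Should this strain's mutant still outgrow the other mutants, withhold judgment until you have triplicate shaken liquid curves at both temperatures for up to 96 hours. Agar can hide dependence that broth exposes.

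Support for this pattern is sparse, so measure the gap yourself. Your conclusion stands if the mutants grow well in both formats.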